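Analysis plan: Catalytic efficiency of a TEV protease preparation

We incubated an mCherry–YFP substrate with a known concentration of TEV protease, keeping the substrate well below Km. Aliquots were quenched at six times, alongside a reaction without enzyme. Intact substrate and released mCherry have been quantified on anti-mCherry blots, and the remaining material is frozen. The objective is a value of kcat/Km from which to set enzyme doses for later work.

The customary analysis fits P/(P + U), the product's share of product plus uncleaved signal, against time. However, blots can detect free mCherry so weakly that this fraction is five or more times too low, making an efficient enzyme appear slow. We will therefore establish the fractions before fitting.

Each membrane will carry equal amounts of completely digested and undigested substrate. These define k = P(digested)/U(undigested), and each time point becomes f = P/(P + kU). The bias is not well characterized across blotting systems, so no outside factor will be used.

We will compare f with a separate anti-GFP estimate for the YFP half and with precursor loss, 1 − U(sample)/U(no enzyme), at equal loading. The latter is noisy at early times and includes nonspecific degradation. A parallel reaction will be followed by FRET loss, scaled between undigested and digested controls, to provide a check without transfer.

Once discrepancies are resolved, we will fit f = 1 − exp(−rt) and divide r by the enzyme concentration to obtain kcat/Km.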